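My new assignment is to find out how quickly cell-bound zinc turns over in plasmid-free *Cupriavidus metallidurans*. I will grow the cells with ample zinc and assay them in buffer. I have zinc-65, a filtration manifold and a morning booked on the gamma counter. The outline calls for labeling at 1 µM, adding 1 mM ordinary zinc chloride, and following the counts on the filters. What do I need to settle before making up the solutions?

I need to settle the chase concentration. A thousandfold excess looks like cheap insurance against further tracer uptake, but in this strain, zinc-replete and in buffer, initial net label loss runs about 40% slower at 1 mM than at 0.1 mM. The counts would still fall, so I could fit a convincing curve and make these cells look more sluggish than they would at the lower dose.

I have to think of the chase as a zinc exposure. In growth medium, 1 mM leaves this strain with around ten times the cell-associated zinc that 0.1 mM does, and my counter would be blind to that load. Overload probably explains the slower loss in buffer, by inhibiting the cells or diluting their internal tracer, though label might instead be trapped by zinc binding or precipitating outside the cytoplasm. In either case, I couldn't equate slower label loss with less total export.

I am changing the outline to the following steps.

1. I will wash the zinc-replete cells and suspend them in buffer.
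2. I will pulse them with 1 µM radioactive zinc for 20 minutes.
3. I will take a starting sample and immediately add unlabeled zinc to 0.1 mM, which is still a hundredfold excess.
4. I will filter and wash equal volumes across a 20-minute chase, sampling closely at first.
5. I will subtract background, divide each count by the starting count, and fit the initial decline in the fraction retained.

This only partly fixes things. Even 0.1 mM about doubles cell-associated zinc in growth medium, and I don't expect it to stop tracer uptake. My slope will be the balance of label going out and coming in under that exposure, so I won't describe it as the turnover of undisturbed cells. I will make up the 0.1 mM chase and head the results column "Initial net tracer loss at 0.1 mM zinc."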